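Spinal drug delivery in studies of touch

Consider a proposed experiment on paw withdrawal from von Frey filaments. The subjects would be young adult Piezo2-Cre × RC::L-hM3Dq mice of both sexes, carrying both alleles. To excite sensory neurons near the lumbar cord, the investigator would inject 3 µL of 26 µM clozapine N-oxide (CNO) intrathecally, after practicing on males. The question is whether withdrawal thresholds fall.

The injection is local, but these females express the CNO receptor, hM3Dq, throughout the Piezo2 lineage. In this cross, that very intrathecal dose causes labored breathing in females. Intraperitoneal dosing is no escape, since 1–3 mg/kg kills females while males survive. Practice on males therefore cannot establish safety.

Leave these females undosed. Try retrograde Cre-dependent hM3Dq virus in the paw of Piezo2-Cre-only mice, borrowing a strategy proven for the colon rather than skin. Pilot each sex under approval, with a Cre-negative control and humane endpoints. Dose animals individually from well under 0.01 mg/kg intraperitoneally, escalating toward an effective dose only while breathing is normal.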